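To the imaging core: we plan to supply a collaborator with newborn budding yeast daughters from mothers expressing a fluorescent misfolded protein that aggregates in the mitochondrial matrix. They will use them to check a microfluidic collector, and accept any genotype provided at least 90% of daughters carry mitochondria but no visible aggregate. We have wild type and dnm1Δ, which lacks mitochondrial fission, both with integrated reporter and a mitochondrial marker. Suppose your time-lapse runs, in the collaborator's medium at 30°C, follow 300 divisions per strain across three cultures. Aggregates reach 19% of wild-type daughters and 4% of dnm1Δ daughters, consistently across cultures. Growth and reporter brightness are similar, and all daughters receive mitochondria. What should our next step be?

Your collaborator needs at least 90% of daughters to have mitochondria and no visible aggregate. Since every daughter received mitochondria, only the aggregates decide the matter. Wild type gives 81% acceptable daughters, and dnm1Δ gives 96%.

Could that margin be luck? Four percent of 300 is twelve daughters, and ordinary sampling error would put the true rate at roughly two to seven percent. Even the unfavourable end passes. Related cells are not fully independent, but agreement across three cultures makes one unusual lineage a poor explanation.

Next, ask whether the mutant only looks clean. A dimmer reporter could conceal aggregates, but brightness is similar. Daughters could escape aggregates by failing to inherit mitochondria, but your marker excludes that. Slow growth could alter the time available for transfer, but growth is similar too. Material too small to see may still pass into buds, although the specification concerns only what is visible.

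You might hesitate because you expected fission to help keep damaged material in the mother. However, an aggregate in a continuous network need not move freely, and fewer separate fragments might mean fewer chances to carry one into the bud. That explanation is only a possibility, and your delivery does not depend on it. A rescue experiment would help assign the cause without changing which strain meets the requirement.

The mutant's altered mitochondrial shape would matter if the recipients were studying normal physiology. They are checking a collector and accept any genotype. You have also measured inheritance in their own medium, so there is little reason to repeat the comparison under other conditions.

Go ahead and supply dnm1Δ daughters, grown in that medium at 30°C. As the single check, image a sample of the newborn cells at handover, because collection or delay could change what is visible. I am confident the strain passes under the tested conditions and expect the delivered cells to pass too.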